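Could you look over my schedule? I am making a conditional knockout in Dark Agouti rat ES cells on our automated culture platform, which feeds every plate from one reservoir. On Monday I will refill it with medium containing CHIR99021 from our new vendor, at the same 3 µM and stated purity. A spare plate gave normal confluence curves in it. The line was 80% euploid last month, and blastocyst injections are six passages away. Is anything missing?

Keep your working cells on the old CHIR99021, or freeze them, until you have karyotyped cells grown in the new product. A different supplier's material can double aneuploidy, or worse, within about three passages while confluence curves look normal, so last month's 80% may not hold. Nobody knows how often this happens, so test yours.

Split one karyotyped vial into two hand-fed cultures differing only in inhibitor source. After at least three passages, score about 55 G-banded metaphases from each, blind. Refill the reservoir only if euploidy meets your injection threshold and the confidence interval for the difference excludes an unacceptable drop.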